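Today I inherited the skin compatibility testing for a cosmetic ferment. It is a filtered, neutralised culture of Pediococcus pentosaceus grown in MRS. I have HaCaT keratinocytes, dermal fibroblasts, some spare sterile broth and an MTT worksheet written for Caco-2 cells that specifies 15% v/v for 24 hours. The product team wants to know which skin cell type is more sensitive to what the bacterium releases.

I can't assume the worksheet's dose suits skin cells. MRS tolerance can differ tenfold, with about 3% halving the signal in BEAS-2B against roughly 30% in H69. Those values don't establish mine. If broth dominates at 15%, even a matched control won't isolate the bacterial effect.

I'll first titrate sterile, pH-matched MRS on both cell types, halving from 4% to 0.0625% and extending upwards if tolerated. Only where both retain about 90% of untreated signal will I test the ferment, divide its viability by the broth's, and compare the two.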